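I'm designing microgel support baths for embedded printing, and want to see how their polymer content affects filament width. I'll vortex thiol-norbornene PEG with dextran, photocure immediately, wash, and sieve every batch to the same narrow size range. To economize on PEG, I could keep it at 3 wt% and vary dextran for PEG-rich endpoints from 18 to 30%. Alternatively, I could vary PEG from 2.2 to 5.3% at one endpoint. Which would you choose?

Vortexing is notorious for uneven particle sizes, but your sieving takes care of that comparison. The weightier matter is timing, since the economical option depends on phases reaching their equilibrium concentrations in a process that gives them no rest. Wherever mixing is followed directly by setting, the solid can retain a partly mixed composition.

That is probably what happens between your vortexer and your lamp. Baths that all start from 3% PEG will have similar polymer contents despite their different endpoints, so your plot would show a wide range that the samples never covered. Any change in filament width might instead come from stiffness, which tends to drop as the dextran-rich phase grows relative to the PEG-rich one.

Spend the extra PEG. With this preparation, pellet polymer content is approximately a straight-line function of overall PEG, and the response is shallow enough that you need your whole range. Make 2.2, 3.5 and 5.3%, using the diagram to ensure that each lies well within the two-phase region and is mostly dextran-rich phase. Don't mix all the tubes and then cure them in turn, because a wait beyond half an hour can raise polymer content, and an hour can cost you nearly the whole pellet. Measure washed, swollen, identically packed samples by thermogravimetry, taking the loss at about 350–425 °C over the wet mass, and plot filament width against those values.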